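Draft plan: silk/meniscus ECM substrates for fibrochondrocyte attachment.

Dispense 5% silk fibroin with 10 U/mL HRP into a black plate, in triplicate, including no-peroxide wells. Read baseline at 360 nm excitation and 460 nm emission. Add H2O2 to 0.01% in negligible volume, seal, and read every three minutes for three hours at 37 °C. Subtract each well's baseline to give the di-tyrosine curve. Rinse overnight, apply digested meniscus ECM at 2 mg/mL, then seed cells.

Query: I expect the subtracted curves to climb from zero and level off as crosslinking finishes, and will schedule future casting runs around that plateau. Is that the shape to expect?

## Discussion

The shape depends on which reagent runs out first and whether the reader can see the product. Silk at 50 mg/mL, with about one residue in twenty being tyrosine, supplies roughly 30 mM tyrosine. Peroxide at 0.01% is about 3 mM, and each molecule can support one crosslink. So peroxide is limiting, and at most about a fifth of the tyrosine can couple. That should give a finite rise.

Could the enzyme stall or take too long? HRP at 10 U/mL is around a micromolar, so each molecule needs a few thousand turnovers. Even at one per second on a bulky protein substrate, that takes about an hour. Millimolar peroxide can inactivate HRP, but the excess tyrosine offers protection, and three hours looks reasonable.

The optics give me more pause. Di-tyrosine is excited best near 315 nm and emits near 410 nm, so 360/460 catches only its tails. Silk also has background fluorescence there, and if oxidation or warming reduced it, subtraction could produce negative values. But the product could approach millimolar levels, which is a lot of fluorophore even off peak, while the background comes from trace species. I expect the gain to win, with perhaps a small early dip. Weak absorption at 360 nm also makes a false plateau from inner filtering less likely.

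Dilution is negligible, the seal limits evaporation, and the no-peroxide wells will reveal thermal drift. The ECM arrives after the readings, so its fluorescence cannot interfere.

I am fairly confident that the curves will climb, possibly after a short lag, and level off within the run. I would go ahead as drafted, setting the gain low enough that detector saturation cannot imitate the plateau. That plateau should mark the end of enzymatic crosslinking and is a reasonable basis for scheduling casts of the same formulation at the same temperature.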